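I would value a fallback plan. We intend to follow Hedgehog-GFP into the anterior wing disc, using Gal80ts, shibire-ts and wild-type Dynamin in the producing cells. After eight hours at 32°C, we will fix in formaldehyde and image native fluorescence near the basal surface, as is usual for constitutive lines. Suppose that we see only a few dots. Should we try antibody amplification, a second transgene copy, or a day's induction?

All three options assume that you are looking in the right place, and that place was learned from tissue with a standing supply of protein. Material that has had days to collect and rearrange can occupy quite different sites from material just made. A nearly empty field at the familiar site then resembles weak production, even when there is plenty elsewhere.

Your discs start expressing only when endocytosis stops, so sparse basal dots are what I would expect from a successful experiment. You could spend weeks boosting a signal that lies above your focal plane. Even at 24 hours, you should not expect the familiar pattern.

Blocked discs show basal membrane accumulation when Hedgehog has been expressed constitutively. With simultaneous induction, they instead contain discrete puncta skewed towards the apical side. The basal material may be redistributed older protein or a result of greater dose, although neither is established.

Your first fallback, and preferably your first attempt, should be to scan the same slides from the basal surface through the lumen at roughly 0.5 µm increments. Inspect the apical and subapical levels in XZ projections, especially within about 8 µm of the source, where most particles lie at eight hours. Prepare constitutive and unblocked discs for comparison, and uninduced ones to define background. Consider amplification only if the complete stacks show little above that background.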